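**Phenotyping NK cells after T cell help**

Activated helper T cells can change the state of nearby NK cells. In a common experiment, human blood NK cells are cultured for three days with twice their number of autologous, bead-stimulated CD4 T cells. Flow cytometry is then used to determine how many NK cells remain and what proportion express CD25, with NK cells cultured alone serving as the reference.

Define the population by its origin. Apply a tracking dye to the NK cells before culture, then analyse live, labelled singlets bearing NK markers. Exclude events with full T cell levels of CD3 or CD4, but keep weakly stained ones.

Contact can deposit CD3 on a sizeable minority of NK cells, sometimes over a third, and dim CD4 may accompany it. Demanding complete negativity lowers the count and probably removes helped cells from the CD25 measurement. Evidence remains limited, so compare both gates for each donor.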